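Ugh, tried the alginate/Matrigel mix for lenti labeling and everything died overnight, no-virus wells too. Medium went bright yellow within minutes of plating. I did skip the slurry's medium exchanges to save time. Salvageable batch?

The slurry is probably salvageable if it hasn't been mixed with Matrigel, but discard the plated cells and mixed matrix. Yellowing within minutes points to leftover acid from alginate gelation, which the skipped exchanges would have removed. Death in the no-virus wells means the virus isn't the main problem.

1. Resuspend the slurry in 5 to 10 volumes of DMEM/F12 with bicarbonate and 15 to 25 mM HEPES. Avoid PBS, citrate and EDTA, which strip calcium from the gel.
2. Mix for 20 to 30 minutes, spin at your usual packing speed and replace the medium. Repeat at least three times, including an overnight soak at 4 °C, since acid leaves the particles gradually.
3. Equilibrate an aliquot in fresh medium in the CO2 incubator for an hour. You want pH 7.2 to 7.4, matching medium alone.
4. Repack, add fresh Matrigel and test spare cells overnight beside a Matrigel-only control, without virus.

If only the alginate wells die despite normal pH, remake the slurry. If both die, check the cells and any shared additive, especially polybrene. Also discard the batch if a cell-free aliquot turns the medium cloudy overnight, suggesting contamination.

To keep the labeling moving, transduce fresh cells in suspension for four to six hours and recover them in plain Matrigel while the slurry washes.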